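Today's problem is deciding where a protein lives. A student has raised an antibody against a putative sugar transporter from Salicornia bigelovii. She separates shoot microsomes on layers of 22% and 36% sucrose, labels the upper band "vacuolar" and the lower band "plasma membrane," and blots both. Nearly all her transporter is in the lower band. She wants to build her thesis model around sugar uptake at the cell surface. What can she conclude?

She cannot yet assign a location, because her labels assume that vacuolar membrane always floats on 22% sucrose. In the shoots of this plant, tonoplast appears to band near 1.11 to 1.13 grams per milliliter, which is about 26 to 31% sucrose by weight. Follow such a vesicle down her tube. It passes through the first layer and stops on the second. A vacuolar transporter would give exactly the blot she has.

So what should she do? She begins by measuring sap osmolality and matching her extraction buffer to it with sucrose. She also fixes her magnesium and EDTA concentrations, since endoplasmic reticulum runs deeper when it keeps its ribosomes.

Then she replaces the layers with a continuous gradient, 20 to 45%, and spins at 100,000 g for around fourteen hours at four degrees. She collects about twelve fractions of equal volume and puts a drop of each on the refractometer.

Here comes the important part. She probes every fraction for her transporter and for known residents of each membrane. That means V-ATPase for tonoplast, the P-type proton pump for plasma membrane, PsbA for thylakoids, and markers for mitochondria and endoplasmic reticulum. For each protein, she plots the percentage of total signal against sucrose concentration, and she checks enrichment per milligram too.

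Which curve does her transporter follow? If it rises and falls with V-ATPase, apart from the others, she has support for the vacuole. She can then enrich that membrane between two steps placed just above and below its density. If the curves overlap, she needs independent evidence, such as immunomicroscopy.

Remember that my numbers are approximate, come from one species, and have no proven explanation. She should trust her own gradient over them.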